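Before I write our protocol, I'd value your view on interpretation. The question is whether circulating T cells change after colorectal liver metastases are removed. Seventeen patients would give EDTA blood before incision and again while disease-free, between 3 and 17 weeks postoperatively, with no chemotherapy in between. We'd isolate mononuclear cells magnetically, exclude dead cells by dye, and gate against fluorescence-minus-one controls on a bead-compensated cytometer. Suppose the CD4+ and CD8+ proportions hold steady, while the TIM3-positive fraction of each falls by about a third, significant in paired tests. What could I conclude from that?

Flow cytometry here gives you the share of live CD4+ or CD8+ cells whose TIM3 staining exceeds a boundary set by the fluorescence-minus-one control. Dead cells, which bind antibody nonspecifically, are excluded, and each patient serves as their own reference. So a fall of a third with steady subset proportions means that TIM3-positive cells have become less common within both populations.

What gives me a moment's pause is the spread from 3 to 17 weeks, since patients will be at different stages of recovery. Could healing produce the fall? It would have to push TIM3 below its preoperative level and hold it there for weeks to months. But the main T-cell disturbance after surgery largely settles within a week or two, before your earliest sample. Any lingering inflammation or liver regeneration would be more likely to raise TIM3, which is induced by activation, and so shrink your effect. The wide window should mostly add scatter, and I wouldn't change the design for it.

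I think you could conclude that the TIM3-positive fraction of circulating CD4+ and CD8+ T cells falls after resection, without a shift in the balance between them. With no intervening chemotherapy, removal of the tumour and its chronic stimulation is the most plausible explanation. I'd write it up as reduced expression of an exhaustion-associated marker after tumour removal, keeping the claim to phenotype, since that is what the staining measures.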